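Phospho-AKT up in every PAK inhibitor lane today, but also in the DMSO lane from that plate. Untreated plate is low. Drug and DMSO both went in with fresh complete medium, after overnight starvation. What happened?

The fresh complete medium almost certainly did it. Starved cells respond strongly to serum growth factors, and phospho-AKT rises within minutes and can stay up for hours. The drug and DMSO wells both got that stimulus, while the untreated plate presumably stayed starved. So the rise isn't evidence that the inhibitor activates AKT, and any modest drug effect could be hidden beneath it.

Handling may have contributed, since a medium change or a shift in temperature or pH can briefly disturb AKT signalling. DMSO itself is an unlikely cause at 0.1% or below. If the untreated plate also got fresh complete medium, look instead at the DMSO concentration and at differences in confluence or harvesting, because slow or warm lysis loses phosphorylation.

To confirm it, starve one plate and compare five wells: untouched, fresh serum-free medium, fresh complete medium, complete medium with DMSO, and DMSO spiked into the existing medium. Harvest at the same time point as today. If only the two complete medium wells rise, it was the serum. A rise with serum-free medium points to handling, and a rise only with the spike points to the solvent.

For the real repeat, leave the starvation medium on and add drug as a small volume of 10x stock made in warm serum-free medium, with matched DMSO in every well. That tests basal signalling. If you want to know whether PAK is needed for AKT activation, pretreat that way for an hour, then add serum or a growth factor for 10 minutes, keeping unstimulated wells for both drug and vehicle. Use a submaximal stimulus, such as 1 to 2% serum, so that partial inhibition can show.

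Lyse on ice with phosphatase inhibitors, normalise to total AKT, and probe phospho-MEK1 S298 to check that group I PAKs were inhibited. Today's lysates are still worth that blot, and comparing drug with DMSO on an unsaturated exposure gives you a first look at the serum-stimulated response.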